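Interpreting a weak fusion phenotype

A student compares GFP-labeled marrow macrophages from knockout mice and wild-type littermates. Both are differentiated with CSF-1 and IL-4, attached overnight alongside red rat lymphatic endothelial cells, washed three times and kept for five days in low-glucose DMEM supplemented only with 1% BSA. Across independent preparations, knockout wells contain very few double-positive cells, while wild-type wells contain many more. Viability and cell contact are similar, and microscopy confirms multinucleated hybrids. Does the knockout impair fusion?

The straightforward reading is appropriate: the knockout cells have a reduced capacity to fuse in this assay.

A scarcity of hybrids can mislead when co-cultures remain in serum-rich growth medium, where even competent macrophages barely fuse with lymphatic endothelium. Here, however, the cells spent all five days in DMEM and albumin after thorough washing. Serum cannot explain the low count, and the wild-type wells show that the conditions support fusion. The medium needs no change.

The analysis therefore proceeds as usual. Gate on live single cells and calculate 100 × double-positive cells / all red cells for each well. Establish background with monocultures mixed at harvest. Average the replicate wells from each mouse, then compare genotypes with the mouse as the experimental unit, reporting the difference and its confidence interval.

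Similar survival and contact argue against the simplest alternative explanations, and the images support fusion as a source of the signal. The conclusion applies to stressed cells in culture. Whether the gene affects fusion in tissue requires separate evidence.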